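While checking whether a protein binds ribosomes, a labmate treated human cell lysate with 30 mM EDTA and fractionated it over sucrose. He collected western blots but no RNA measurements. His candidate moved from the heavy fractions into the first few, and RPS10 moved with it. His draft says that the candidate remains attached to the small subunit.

The shared position does not support that claim. EDTA at this dose appears to dislodge practically all RPS10, leaving it in the lightest fractions while the small subunit sediments farther down. Adding an RPLP0 blot would not settle matters, because that protein partly leaves the large subunit. He should assay every fraction for 18S and 28S rRNA and align his blots with those peaks. This also tests RPS10 release, for which evidence is still sparse. If the candidate lies above both RNAs, binding before treatment remains possible.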